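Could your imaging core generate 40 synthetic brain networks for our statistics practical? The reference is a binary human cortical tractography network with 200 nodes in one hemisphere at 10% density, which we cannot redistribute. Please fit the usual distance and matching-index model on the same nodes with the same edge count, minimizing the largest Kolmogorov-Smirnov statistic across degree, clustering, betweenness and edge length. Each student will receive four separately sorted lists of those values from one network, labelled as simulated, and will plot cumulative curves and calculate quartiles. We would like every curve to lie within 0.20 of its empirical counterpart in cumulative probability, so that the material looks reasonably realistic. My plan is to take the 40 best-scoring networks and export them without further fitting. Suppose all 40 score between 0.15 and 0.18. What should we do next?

The Kolmogorov-Smirnov statistic is the largest vertical gap between two cumulative curves, which is exactly the quantity you want to keep within 0.20. Each network's score is the largest of its four statistics. A score of 0.18 therefore means that its degree, clustering, betweenness and edge length curves all stay within 0.18 of their empirical counterparts at every point. A good fit on three measures cannot hide a bad fit on the fourth.

Matching those distributions does leave a good deal unmatched. The model can put hubs in the wrong cortical locations, or get the relationship between a node's degree and its clustering wrong. Would your students ever encounter that? They receive separately sorted lists, so both node identity and the pairing between measures are gone. Their curves and quartiles depend only on the distributions you fitted.

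The statistic is also fairly insensitive to tails, so a network could lack some of the longest connections and still score well. Nor does it guarantee close quartiles, since a simulated median could fall anywhere from roughly the 32nd to the 68th empirical percentile. Those limits would matter if students were estimating properties of the human cortex. Here they are learning to summarize data labelled as simulated, within a tolerance you chose for that purpose.

Taking the best 40 makes the scores flatter the model's typical performance, and may make the networks more alike than random draws would be. But you are making no claim about typical performance or variation between people, and each score remains true of the network that earned it. Because generation is stochastic, that guarantee belongs to those particular networks, which are the ones you propose to export. The lists also contain neither the reference's connections nor its node coordinates, so you would not be handing out the restricted network.

Your requirement is met as a matter of arithmetic, and further fitting would add nothing the practical needs. We should export the four sorted lists from each of those 40 networks, labelled as simulated.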